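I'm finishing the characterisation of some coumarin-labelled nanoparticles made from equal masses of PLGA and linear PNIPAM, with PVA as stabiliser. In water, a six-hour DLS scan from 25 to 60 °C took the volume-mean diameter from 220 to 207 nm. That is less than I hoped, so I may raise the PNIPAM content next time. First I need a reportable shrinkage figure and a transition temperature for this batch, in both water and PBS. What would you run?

Try rapid heating before you reformulate. Your scan averaged about 0.1 °C/min, and uncrosslinked PNIPAM particles stay much larger when they creep through the transition. Extra time hot in water will not fix that. A jump could reveal a reduction of up to about half, although some formulations respond little either way.

1. Start in water and keep one concentration throughout. Take five readings at 25 °C, about ten seconds apart. Look for a 10–25 nm peak in the volume distribution, which would suggest free polymer.
2. Make the change that matters most: go to 60 °C in one move, at around 10 °C/min or above. Measure the liquid's real rate, for example with a probe in a matching cuvette.
3. Give it about 30 seconds, extending this if readings drift, and measure five times.
4. Return to 25 °C and check that the initial distribution reappears. Do three to five cycles.
5. For the transition, make a separate run with 1 °C increments from 30 to 36 °C, then 38, 40 and 60 °C. Expect a larger endpoint. Its effective rate is the increment divided by the combined ramping, holding and reading time.
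6. If the endpoints differ, run continuous ramps from 0.1 °C/min to your maximum, resetting at 25 °C each time. Fit hot diameter = a − b·log₁₀(rate). Evidence for this form is limited, so check that it follows your points.
7. Repeat the jump and steps in PBS, with water as your control. Read the jump promptly at a fixed time, since salt can keep hot PNIPAM aggregating for hours, even to micrometre sizes. Whether PVA prevents this is uncertain, so watch for upward drift, and replace any aliquot that fails to recover.

Present the jump result as 100 × (1 − hot diameter/cold diameter), stating heating rate, volume weighting, medium and time since heating.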